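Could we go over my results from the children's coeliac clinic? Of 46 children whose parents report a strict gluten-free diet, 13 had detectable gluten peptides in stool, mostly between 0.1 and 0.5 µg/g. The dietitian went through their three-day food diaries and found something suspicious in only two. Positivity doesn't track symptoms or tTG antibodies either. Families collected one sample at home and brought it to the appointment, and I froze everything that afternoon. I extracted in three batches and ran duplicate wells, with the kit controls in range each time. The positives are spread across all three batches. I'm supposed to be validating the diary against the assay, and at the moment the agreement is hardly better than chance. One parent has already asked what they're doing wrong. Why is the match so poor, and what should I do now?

Most likely the assay is detecting real exposure that the diaries can't see. Families only record gluten they know about, and 28% positive is in line with published studies of treated children. Symptoms and tTG are both insensitive to small, occasional exposures, so that mismatch is expected too.

Timing probably adds to it. Stool peptides can persist for roughly two to seven days, so the responsible meal may predate the diary, while a single sample misses intermittent exposure. Peptides are also unevenly distributed in stool, so results near the cutoff can flip. Your controls and the spread across batches argue against a bad run.

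First check your kit's quantification limit, since 0.1 µg/g may fall below it. Then homogenise and re-extract the 13 positives and a similar number of negatives, blinded. If the positives repeat, treat them as exposure, and class any that flip as borderline.

Next time, collect three stools over a week, frozen at home, with the diary starting a week before the first. Ask specifically about school, relatives, shared toasters, oats and play dough. If agreement stays poor, report kappa with its confidence interval and conclude that the diary misses exposure, which is a useful validation result.

I'd tell the parent that one positive is common in careful families and doesn't establish gut damage, then offer a repeat test and a dietitian review.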